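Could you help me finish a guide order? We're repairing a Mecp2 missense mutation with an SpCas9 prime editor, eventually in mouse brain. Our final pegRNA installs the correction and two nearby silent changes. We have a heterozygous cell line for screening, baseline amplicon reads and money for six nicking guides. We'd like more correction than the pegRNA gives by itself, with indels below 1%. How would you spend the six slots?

Give the first slots to guides that recognize only the repaired allele, including those with NAG PAMs. These PE3b guides mostly avoid the concurrent nicks that cause indels. Restricting yourself to NGG could hide every such option, whereas SpCas9's modest activity at NAG may be all you need.

1. Build the product sequence with all three changes, since the silent ones can add selectivity.
2. On the strand opposite the pegRNA protospacer, collect NGG and NAG guides whose protospacer is altered or whose PAM is created. Don't reject any for nicking too close.
3. Rank new PAMs and changes within about ten bases of the PAM highest. Choose NGG where selectivity looks equal.
4. Spend any leftover slots on ordinary NGG guides nicking 40–100 bases away.
5. Run replicates, including untreated and pegRNA-only wells. Using fractions of correct, indel-free reads, compute correction as (treated − baseline)/(1 − baseline), which accounts for the healthy allele.

Advance the guide with the best correction-to-indel ratio among those under 1% that outperform the pegRNA alone. That last condition matters because NAG guides have a short track record and some may do nothing. If all six fail, proceed without a nick.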